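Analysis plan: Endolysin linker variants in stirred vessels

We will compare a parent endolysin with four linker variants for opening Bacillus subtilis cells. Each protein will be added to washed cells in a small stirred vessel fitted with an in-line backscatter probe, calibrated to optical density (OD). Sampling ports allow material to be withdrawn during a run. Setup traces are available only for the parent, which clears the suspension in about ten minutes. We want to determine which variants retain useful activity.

**Observation period.** Every vessel will be logged for a minimum of three hours, with extensions for traces that have not settled. The parent's clearing time will not set the window. Backscatter, like turbidity, falls mainly when cells burst, and an impaired enzyme may take more than an hour to reach that stage yet ultimately kill comparably. Initial slopes would score it near zero. Because the three-hour minimum has a narrow evidential basis, we will revise it once our slowest variant has been seen to finish.

**Inputs.** Runs will begin near OD 0.6 with identical stirring and equal molar doses, since dose affects the delay. Probes will log every minute, or faster where the decline would otherwise be poorly sampled. Each buffer will have a full-length enzyme-free run. If the enzyme is cysteine-dependent, parallel vessels will contain 10 mM dithiothreitol, although improvement will not be taken as proof of oxidation.

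**Model.** Signals corrected for enzyme-free decay will be fitted to

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)],

with initial level A1, final level A2, half-clearing time t0, and width τ.

**Primary outcomes.** We will present lag, calculated as t0 − 2τ, and maximal lysis rate, calculated as (A1 − A2)/(4τ), as distinct outcomes next to the parent's values.

**Exceptions.** Traces that fall from the outset will receive a directly measured steepest slope and an unresolved lag. Incomplete declines will contribute no fitted estimates. Unchanging traces will be described as showing no lysis for the duration and concentration tested.

**Verification.** Differences in final level will be checked against uncorrected signals, because correction can introduce them. Samples withdrawn at roughly one and three hours will be plated alongside simultaneous controls. A variant that trails the parent early but matches it later will be classified as delayed, a defect the late sample alone would conceal.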